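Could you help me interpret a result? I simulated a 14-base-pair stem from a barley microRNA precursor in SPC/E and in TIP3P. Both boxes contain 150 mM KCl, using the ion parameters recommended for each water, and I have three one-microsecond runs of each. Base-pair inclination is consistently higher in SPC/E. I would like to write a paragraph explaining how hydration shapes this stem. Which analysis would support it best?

First, swap the ion parameters: run SPC/E with TIP3P's ions and the reverse, keeping box size and ion numbers fixed. Equal KCl concentration does not mean equal binding. The K⁺ paired with SPC/E tends to contact the major groove and phosphates more, and probably causes most of your difference.

In all four setups, measure inclination without the two terminal pairs at each end, and count K⁺ within about 3.5 Å of RNA. If both follow the ion set beyond replicate spread, credit the ions. Prior evidence is thin, so let these controls decide your paragraph.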